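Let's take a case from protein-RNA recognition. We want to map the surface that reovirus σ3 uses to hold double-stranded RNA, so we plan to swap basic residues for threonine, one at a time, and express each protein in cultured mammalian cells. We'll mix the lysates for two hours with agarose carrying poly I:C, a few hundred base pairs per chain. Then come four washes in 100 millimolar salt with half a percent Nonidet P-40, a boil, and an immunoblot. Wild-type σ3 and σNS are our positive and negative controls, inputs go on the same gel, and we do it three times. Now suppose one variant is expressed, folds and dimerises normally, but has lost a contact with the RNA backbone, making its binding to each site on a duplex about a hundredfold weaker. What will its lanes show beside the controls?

The variant starts in the lysate at a normal level and as a normal dimer, so its input band should match wild type. From there it can bind the beads, remain in the supernatant or leave in the washes. Only what survives all four washes reaches the boiled eluate.

The first question is whether poly I:C is too short to support binding that natural RNA would allow. A few hundred base pairs is many times the footprint of a σ3 dimer, leaving room for both subunits and for neighbouring dimers to bind. Recognition is mainly of the duplex backbone, which poly I:C supplies. Longer RNA would add sites without repairing the lost contact, so length is unlikely to change the comparison.

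The opposite possibility is that densely packed RNA captures and holds even the weakened protein. Some variant may well load during the two hours, particularly with beads in excess. To look like wild type, however, it must also stay through repeated changes of buffer. As a rough illustration, a dissociation constant of tens of nanomolar would become several micromolar, probably mostly through faster release. Rebinding within the beads slows escape, but each wash removes more, and the losses compound. Hiding a hundredfold defect would require exceptionally tight initial binding or a very large excess of accessible sites. Residual signal is much more plausible than complete masking.

The variant should therefore show a normal input band and a faint or absent bound band, close to the σNS background, beside a strong wild-type bound band. Most of it will have left in the supernatant and washes. That correctly identifies a residue important for RNA binding, although an empty lane means binding too weak to survive this assay and does not measure the size of the defect.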